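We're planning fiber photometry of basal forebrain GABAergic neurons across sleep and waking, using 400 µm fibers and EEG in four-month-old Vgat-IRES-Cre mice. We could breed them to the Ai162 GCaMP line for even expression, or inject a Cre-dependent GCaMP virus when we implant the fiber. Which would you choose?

Your options differ in how long Cre has to recruit cells. With breeding, the opportunity begins in the embryo, and recruitment is never undone. With injection, it begins in adulthood, so cells that have stopped expressing the driver stay dark.

A Vgat cross with a ZsGreen reporter can recruit most basal forebrain cholinergic neurons, while adult virus picks up only a few percent. I'd suspect the same of Ai162, though reporters differ and labs don't all agree. Cholinergic cells are active in waking and REM sleep, and a fiber sums everything beneath it, so you could assign their activity to GABAergic neurons. Had you been using ChAT-Cre, either route would usually be specific enough, subject to staining.

For Vgat, take the virus. For patching, about 30 nl in an eight-week-old mouse and a four-week wait are suitable. Start there, but pilot whether that covers enough tissue for your fiber. In the pilot brains, stain for ChAT and probe for Vgat RNA beneath the tip. GCaMP cells should be overwhelmingly Vgat-positive and rarely cholinergic. Inject Cre-negative littermates as well, and reduce the titer or replace the batch if they show expression.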